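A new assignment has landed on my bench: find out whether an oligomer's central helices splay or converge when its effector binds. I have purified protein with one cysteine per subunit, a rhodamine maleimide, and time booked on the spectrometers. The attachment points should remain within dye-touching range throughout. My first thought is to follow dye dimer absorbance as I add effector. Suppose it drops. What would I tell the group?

I could announce only a state change. With contact possible throughout, I must assume stacking might shift either way. Detergent-solubilized, single-tryptophan KcsA, heavily tagged with tetramethylrhodamine at its gate, actually stacks more as acid spreads the sites, although that isn't established for my protein.

Direction calls for homo-FRET, whereby neighboring dyes share energy and lose polarization. I'll compare anisotropy at roughly 0.5 and 0.05 dyes per subunit, with and without effector, checking that lifetimes don't shift and move anisotropy themselves. If heavy labeling costs less anisotropy after binding, I'll say the helices splay.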